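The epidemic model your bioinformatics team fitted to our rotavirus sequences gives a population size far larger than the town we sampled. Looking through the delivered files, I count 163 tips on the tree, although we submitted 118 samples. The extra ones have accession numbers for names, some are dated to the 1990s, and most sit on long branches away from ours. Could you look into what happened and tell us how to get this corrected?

Most likely, the 45 extra tips are public reference sequences added for genotyping or context and then left in the alignment used for modelling. The model would treat decades of diversity from elsewhere as transmission within your town, inflating the population size. That still needs confirming against the run files, and please don't use any estimates from this fit meanwhile.

To get it corrected, send us the project number and your sample list, requesting a reanalysis as follows:

1. We should check the model input (the XML, if BEAST was used). Finding 163 sequences confirms the mistake. If there are only your 118, the references were just for display, and step 2 becomes the likeliest explanation.
2. Your samples should be checked for multiple genotypes, separate introductions, reassortants and vaccine strains, which can also inflate the estimate. The current tree helps, since references falling between your samples suggest separate introductions.
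3. We should refit using only local sequences, treating each sufficiently large cluster separately. If your sampling period is short, the references can inform the clock rate prior.
4. You should receive a corrected report, the tip list and evidence that independent chains agree, with effective sample sizes above 200.

Please include collection dates and the town's population. Even a correct fit estimates an effective or susceptible population, so it need not match the census.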